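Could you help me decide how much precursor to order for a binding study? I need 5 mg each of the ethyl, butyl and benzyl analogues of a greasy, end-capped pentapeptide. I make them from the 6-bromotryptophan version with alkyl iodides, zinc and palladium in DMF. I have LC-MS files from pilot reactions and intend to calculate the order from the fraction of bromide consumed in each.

Bromide consumed is not product made, because hydrophobic peptides that dissolve poorly in DMF tend both to stall and to lose bromine without coupling. Your calculation could therefore leave you short.

Reintegrate your files at 220 nm, separating product, bromide and the debrominated peak 78 Da below the bromine-79 precursor. Then inspect your DMF stock. If it dissolves poorly, repeat the pilots in dry, degassed 3:2 DMF/DMSO. The DMSO brings the peptide into solution, and keeping it the lesser component generally gives more product than using it alone. Support for the exact ratio is slight, so try 3:1 too.

Use four equivalents of iodide, 4.4 of activated, dry zinc and 10 mol% Pd(amphos)2Cl2, stirring hard under argon at 40 °C for 24–48 hours. Purify by HPLC and confirm purity by NMR before weighing.

For each analogue, the precursor mass needed is 5 mg multiplied by the precursor's molar mass, divided by the product's molar mass, and divided by the fractional isolated yield. Add the three amounts and allow a margin.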